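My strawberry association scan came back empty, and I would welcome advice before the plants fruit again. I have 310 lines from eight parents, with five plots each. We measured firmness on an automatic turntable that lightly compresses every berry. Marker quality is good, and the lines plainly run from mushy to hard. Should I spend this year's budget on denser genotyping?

Spend it on phenotyping first. Non-destructive compression can miss loci that separate hand ratings of skin and flesh detect, possibly because it mixes the tissues with size and turgor.

Calibrate your crew together on two scales of 1 to 9: very fragile to very strong skin under a rubbing thumb, and very soft to very firm flesh under a light squeeze. Rate three ripe primary or secondary berries per plot on picking day, after their turntable run.

Model each rating with genotype fixed and picking date and assessor random, checking those random terms and block with likelihood ratio tests. Rescan each tissue using adjusted means weighted by replication.

For all three measurements, calculate H² = Vg/(Vg + Ve/r) from genotypic variance, residual variance and replicate number. Also correlate genomic predictions with held-out means over about 100 random 80:20 splits. Let the ratings lead unless the turntable does equally well on both.

Support for this is still slim, so that comparison is your safeguard. If you can sacrifice fruit, try a penetrometer too.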